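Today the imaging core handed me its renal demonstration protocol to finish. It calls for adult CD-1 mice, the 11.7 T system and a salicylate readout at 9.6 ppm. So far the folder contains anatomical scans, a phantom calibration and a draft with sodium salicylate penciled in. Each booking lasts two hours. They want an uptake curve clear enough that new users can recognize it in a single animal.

That penciled entry is probably my biggest lever. Choosing the compound that looks best in a phantom ignores distribution. Fresh aspirin would look blank there, yet a mouse deacetylates it in minutes. Given as aspirin DL-lysine, it ought to produce a steeper kidney curve, about three times as tall, mole for mole. That estimate is far from settled and the delivery explanation is unproven, so I want curves from both agents on our system.

First I will ask the veterinarian about confirming tolerance, since 100 µL at 300 mM means around 240 mg/kg of aspirin. I will make it up in sterile water just before intravenous dosing.

The booking must cover B0 mapping, baseline and unsaturated images, then 60–70 minutes switching between +9.6 and −9.6 ppm. Saturation will be 3 seconds at 6 µT, with 10 seconds per repetition. I will plot the fractional signal loss at +9.6 ppm relative to the unsaturated image, remove its baseline mean, and start with a 20-image moving average. Users need warning that little appears early and that either curve tops out at 30–40 minutes.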